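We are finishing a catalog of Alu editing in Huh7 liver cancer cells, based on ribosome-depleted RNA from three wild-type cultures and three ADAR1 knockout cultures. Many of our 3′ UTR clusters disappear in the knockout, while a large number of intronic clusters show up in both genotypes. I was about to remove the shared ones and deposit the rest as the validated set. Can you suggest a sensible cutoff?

Keep the shared clusters for now, because no cutoff against that knockout can establish that they are false. ADAR2 can carry nearly half of clustered Alu editing by itself, predominantly in introns.

Delete ADAR2 in your knockout and recount the same regions. Where coverage is good, validate clusters that lose at least 85% of wild-type editing, reject unchanged ones, and flag the remainder as uncertain. Reserve the single knockout for quantifying ADAR1 dependence. Not every lab sees a large residual, so check yours from the difference between the two knockouts.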